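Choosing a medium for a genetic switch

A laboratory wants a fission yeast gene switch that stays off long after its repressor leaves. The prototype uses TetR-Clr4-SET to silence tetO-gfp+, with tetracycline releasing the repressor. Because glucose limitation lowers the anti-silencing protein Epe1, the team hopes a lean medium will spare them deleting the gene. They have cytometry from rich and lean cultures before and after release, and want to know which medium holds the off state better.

Begin with the samples taken before tetracycline. Low glucose, like loss of the glucose receptor Git3, weakens initial silencing at this reporter, although both increase spreading at a native boundary. Neither substitutes for epe1Δ, which starts well silenced. The evidence is limited, so measure the defect in your own medium.

Set the off gate at the 99th percentile of GFP-negative cells. Compare each whole distribution with silenced wild-type and unsilenced controls. If the starting distributions match, calculate retention as the final off fraction divided by the initial off fraction. Compare at equal doublings as well as equal hours, because slow division in lean medium can make silencing seem durable.

If the lean culture starts brighter, report that it silences less well and that its effect on memory is unresolved. Do not rank the media by the ratio. Division adjusts for how many cells began off, but cannot give them equivalent chromatin, and it becomes unstable when few did. For a switch that must start off and stay off, epe1Δ in rich medium is the better candidate.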